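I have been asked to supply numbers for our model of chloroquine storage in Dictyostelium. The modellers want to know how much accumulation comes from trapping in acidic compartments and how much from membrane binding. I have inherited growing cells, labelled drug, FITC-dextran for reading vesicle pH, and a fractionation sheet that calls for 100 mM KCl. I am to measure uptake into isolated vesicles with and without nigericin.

My trapping estimate depends on acidity surviving isolation. Monovalent ions beyond about 25 mM can aggregate and alkalinize these vesicles, so I could understate trapping, and I cannot count on ATP to rescue them. I will replace the KCl with 210 mM sucrose throughout, buffer with 20 mM HEPES taken to pH 7.3 with Tris, and hold potassium plus sodium at 18 mM. I will work cold and measure uptake promptly. Since not every lab sees this effect, I will first check pH and clumping in both media.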